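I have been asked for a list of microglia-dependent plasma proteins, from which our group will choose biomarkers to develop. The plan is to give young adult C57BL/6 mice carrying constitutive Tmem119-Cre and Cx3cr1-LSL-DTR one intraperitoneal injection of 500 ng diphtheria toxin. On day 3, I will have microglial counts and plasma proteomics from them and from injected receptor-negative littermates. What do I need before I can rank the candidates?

Ordinarily I would confirm that microglia fell, check blood, spleen and gut, and rank whatever changed. That skips the lung. In this cross, 500 ng also removes lung interstitial macrophages and some lung monocytes, so my best biomarker could be reporting on them. Even 50 ng depletes the interstitial macrophages within a day, while sparing microglia.

I will assume lung loss and use that dose gap. A low-dose group is unproven as a control, but it is the first thing to try.

1. I will run 50 ng and 500 ng groups, each with toxin-treated, receptor-negative littermates.
2. At 24 hours, in extra mice, I will count CD11b-positive, CD64-positive interstitial macrophages separately from CD64-negative monocytes and CD11c-high alveolar macrophages. Late sampling can miss the loss, since numbers recover by day 7 after 50 ng.
3. I will count Cx3cr1-expressing populations in other relevant organs, even those without current Cre. Further losses will need their own controls.
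4. On day 3, my endpoint, I will verify that microglia are intact at 50 ng and reduced at 500 ng.
5. I will profile plasma from every group.

A protein that shifts at 50 ng in receptor-bearing mice alone does not need microglial loss to shift. I cannot assign it to the lung, since liver Kupffer cell numbers and serum Ccl2 rise too. One that shifts only at 500 ng could still reflect monocyte loss or deeper or longer lung depletion.

Why are these lung cells so sensitive? They actively express both driver genes, which is the likely reason, although earlier recombination plus high Cx3cr1 might be enough. The weaker microglial response remains unexplained. Neither question changes my design, because the cells die either way.

I will rank the high-dose-only proteins as provisional candidates, and require a validated, more selective depletion before calling any microglia-dependent.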